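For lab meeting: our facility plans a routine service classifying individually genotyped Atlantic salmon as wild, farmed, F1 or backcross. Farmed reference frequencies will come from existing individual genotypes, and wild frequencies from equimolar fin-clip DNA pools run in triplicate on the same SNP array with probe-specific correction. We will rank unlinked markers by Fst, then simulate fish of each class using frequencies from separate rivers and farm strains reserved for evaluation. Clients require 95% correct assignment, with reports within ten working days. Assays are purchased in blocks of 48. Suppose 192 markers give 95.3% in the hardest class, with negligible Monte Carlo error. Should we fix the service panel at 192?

The simulated accuracy exceeds the requirement by 0.3 percentage points, so even a small bias could matter. Ranking by Fst favours markers with lucky sampling errors, but evaluation on separate rivers and strains removes that optimism. Unlinked markers make independent inheritance a reasonable assumption, and triplicate arrays reduce random measurement noise.

Systematic pooling error is different. Wild frequencies come from pooled intensities and farmed frequencies from genotype calls, so any probe error remaining after correction looks like a wild–farmed difference. Ranking favours probes whose error widens that difference. If the reserved rivers are also measured as pools, as the plan implies, the same errors recur in evaluation. They disappear when clients' fish are genotyped individually.

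A rough calculation shows how much bias is tolerable. A backcross lies between its parental class and the F1, and 95.3% accuracy corresponds to boundaries about 1.99 standard deviations either side of its mean. Accuracy of 95% corresponds to 1.96, so losing just over 1% of the separation uses up the margin. For an illustrative allele frequency difference of 0.35, that is an average exaggeration of only 0.005. The actual residual is unknown, but probe correction cannot be assumed to be that good among markers selected for extreme differences.

Another block would raise the panel to 240 and increase separation by at most about 12%, since separation grows with the square root of marker number and the added markers are weaker. That could absorb a modest bias and is unlikely to threaten a ten-day turnaround, but it adds a permanent cost, and its simulated accuracy would share the same flaw.

The panel should not yet be fixed at 192, because there is a real risk that its accuracy on actual fish is below 95%. The top 240 markers should first be genotyped in individual wild fish from the reserved rivers, and the panel size set by repeating the simulation with those frequencies.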